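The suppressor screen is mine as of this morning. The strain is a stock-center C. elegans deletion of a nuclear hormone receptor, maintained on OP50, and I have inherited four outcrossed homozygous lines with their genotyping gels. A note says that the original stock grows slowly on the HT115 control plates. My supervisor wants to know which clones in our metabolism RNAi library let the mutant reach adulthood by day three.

A quick hit list could assign suppressors to the receptor when they really modify some other mutation. RB2355 is the warning here, since its background lesion in the copper importer *chca-1* is almost harmless on OP50 but roughly halves the pace of development on HT115, without RNAi. Screening that stock could yield modifiers of copper deficiency. It is only one case, but my gels cannot rule out something like it.

I will therefore get a CRISPR deletion made in our wild type. Then I will time it, all four lines, the stock and wild type to mid-L4 on both foods, allowing five days or more. The empty-vector HT115 must be pure, so I will bleach for eggs. Even 1% OP50 might let an affected line pass.

If the new null grows normally, the delay probably comes from the background and we must rethink the screen. Four slow lines would not prove otherwise, because linked mutations often survive outcrossing. If both alleles are slow and the receptor gene rescues them, I can choose a matching line and set the scoring day.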